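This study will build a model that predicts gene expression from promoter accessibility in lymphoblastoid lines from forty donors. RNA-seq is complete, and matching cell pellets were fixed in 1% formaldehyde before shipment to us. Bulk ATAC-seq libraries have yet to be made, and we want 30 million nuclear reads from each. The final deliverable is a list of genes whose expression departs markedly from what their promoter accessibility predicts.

**Reaction temperature.** Noisy promoter measurements would put genes on the list for technical reasons. We therefore plan to tagment at 55 °C. Although the conventional 37 °C gives better transcription start site (TSS) enrichment in native nuclei, fixation inverts that preference, and we expect approximately 1.5 times the enrichment from the hotter reaction. We accept a small reduction in enhancer coverage.

**Library preparation.** Each reaction will combine 20,000 permeabilised nuclei, suspended in 6.6 µL PBS with 0.04% BSA, with 10 µL 2× Nextera buffer, 0.2 µL 1% digitonin, 0.2 µL 10% Tween-20, 2 µL water and 1 µL loaded Tn5. After 30 minutes at 55 °C in a stationary thermocycler block, it will receive 60 µL of 10 mM Tris, pH 8.5, supplemented with 0.067% SDS and 1.33 mg/mL proteinase K. Purification will follow 15 hours of crosslink reversal at 65 °C and 1,000 rpm.

**Pilot.** Because the supporting evidence is narrow, spare nuclei will first be processed at both temperatures. TSS enrichment will be computed as peak aggregate coverage around TSSs over coverage at a distance of 2 kb. We will assess it jointly with mitochondrial fraction, coverage of the modelled promoters and the fraction of nuclear reads in peaks. Peaks will be pooled, since individual calls depend on depth. Similar fractions in peaks will not count against 55 °C, as this metric misses the improvement. Sub-nucleosomal fragment content will play no part in the decision.

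**Sequencing.** Minimum depth will be N / (1 − m), where N is the nuclear read target and m is the pilot's mitochondrial fraction. Both fixation and the higher temperature tend to raise m. At m = 0.5, each donor requires at least 60 million reads.

**Modelling.** All donors will share the confirmed temperature. We will then regress expression on normalised promoter counts and rank genes by their residuals.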